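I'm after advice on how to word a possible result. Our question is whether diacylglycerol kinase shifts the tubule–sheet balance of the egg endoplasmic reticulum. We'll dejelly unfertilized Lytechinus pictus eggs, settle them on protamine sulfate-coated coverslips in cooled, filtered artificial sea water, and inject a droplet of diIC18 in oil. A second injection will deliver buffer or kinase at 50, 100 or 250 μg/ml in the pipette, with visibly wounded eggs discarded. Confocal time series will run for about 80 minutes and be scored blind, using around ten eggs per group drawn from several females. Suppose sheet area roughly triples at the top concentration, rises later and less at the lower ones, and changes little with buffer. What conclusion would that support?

DiIC18 spreads from the oil through continuous membranes, so the signal reports the shape of the connected reticulum. The oil, dye, protamine or 80 minutes of imaging could conceivably alter that shape. However, buffer-injected eggs experience all of these, plus the second puncture. If the kinase did nothing, all groups would drift together. Handling would have to triple sheet area while sparing the controls and tracking enzyme concentration, which is implausible.

Tightly packed tubules can also look like sheets at confocal resolution. That limits claims about ultrastructure, but broad, evenly labelled regions that persist across neighbouring optical sections as the tubular network recedes are reasonably scored as sheets. Electron microscopy would settle their fine structure.

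The result would therefore support the intended conclusion, which could read: "Microinjection of diacylglycerol kinase shifts the endoplasmic reticulum of unfertilized L. pictus eggs from tubules towards sheets in a dose- and time-dependent manner, with sheet area rising about threefold at 250 μg/ml in the pipette and changing little with buffer." Conversion of diacylglycerol to phosphatidic acid can be offered as the likely mechanism. Establishing it would take inactive enzyme and lipid rescue experiments.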